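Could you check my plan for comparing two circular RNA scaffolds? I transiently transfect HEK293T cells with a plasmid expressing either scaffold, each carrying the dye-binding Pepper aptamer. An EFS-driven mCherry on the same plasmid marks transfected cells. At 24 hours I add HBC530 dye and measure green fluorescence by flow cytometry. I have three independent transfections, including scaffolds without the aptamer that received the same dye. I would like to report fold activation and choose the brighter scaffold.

The usual approach is to keep a convenient backbone and divide the signal with aptamer by the signal without it, which can disappoint when the reporter must be degraded to stay dark. A tDeg-tagged protein driven by EFS can apparently be made faster than these cells destroy it, leaving the negative control bright.

Your green signal, however, comes from HBC530, a dye that lights up when its RNA binds it. This Pepper shares only its name with the aptamer that stabilizes tDeg, and EFS here drives just the transfection marker. There is no degradation step to overload, so keep your plasmids and proceed.

1. Gate live, single, mCherry-positive cells identically in all samples, and compensate using single-color controls.
2. For each transfection, divide mean green fluorescence with aptamer by that of the matching dye-treated scaffold without aptamer.
3. State whether you subtracted autofluorescence, because subtraction raises the ratio.
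4. Report all three ratios alongside the raw means, and choose the scaffold that is consistently brighter at comparable mCherry levels.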